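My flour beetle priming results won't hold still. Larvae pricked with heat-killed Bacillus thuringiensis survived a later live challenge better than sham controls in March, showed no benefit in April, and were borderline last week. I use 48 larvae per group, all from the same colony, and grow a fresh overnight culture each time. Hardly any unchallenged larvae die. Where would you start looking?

I'd start with the challenge dose, since fresh Bt overnights can differ considerably in viable count, growth stage and virulence. Compare sham mortality across your three runs. Large swings point to the challenge, while steady sham mortality points more toward noise or the priming step.

- For the challenge, start from single-use frozen aliquots, subculture to a fixed OD, wash, adjust the concentration and plate for CFU every time. Aim for 50–70% sham mortality, and alternate groups while pricking, remixing often.
- Sampling noise could explain the whole pattern. With 48 per group, the 95% interval on a survival difference is about ±20 percentage points, so a real 15-point benefit would usually miss significance. You'd need about 170 per group, which can be spread over blocks.
- The priming material may vary. Make one large heat-killed batch, plate it to confirm that no spores survived, and freeze aliquots.
- The larvae may differ, even within one colony. Use a 24-hour egg lay, fixed density, one flour batch and a constant interval between priming and challenge.

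Before changing anything, plot the three effects with confidence intervals and analyze them together, as they may not actually disagree. Then run four standardized blocks and judge the pooled estimate. If sham mortality still swings, use two challenge doses per block so that one lands in a useful range.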